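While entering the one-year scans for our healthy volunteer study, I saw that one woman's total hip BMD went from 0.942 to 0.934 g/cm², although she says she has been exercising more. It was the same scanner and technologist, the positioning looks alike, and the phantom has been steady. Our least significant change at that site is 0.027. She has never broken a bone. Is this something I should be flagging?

No, this doesn't need flagging. The difference is 0.008 g/cm², or about 0.8%, which is well inside your least significant change of 0.027. She would have had to fall to about 0.915 before you could call it a loss with 95% confidence, and you have already covered the technical checks that matter.

It doesn't conflict with her exercising more, either. Exercise usually changes hip BMD by only a percent or so over a year, which is too little to detect in one person's pair of scans.

Enter 0.934 as measured and keep her on the usual schedule, with no repeat scan. If she asks, tell her that her bone density shows no measurable change and that the exercise is still worthwhile for strength and balance.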